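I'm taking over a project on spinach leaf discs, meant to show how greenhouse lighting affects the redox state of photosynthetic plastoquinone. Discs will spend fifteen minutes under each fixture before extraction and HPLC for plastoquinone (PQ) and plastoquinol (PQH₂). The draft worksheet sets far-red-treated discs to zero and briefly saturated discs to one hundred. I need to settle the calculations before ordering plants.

The worksheet assumes that nothing exceeds brief saturation. That fails in a CO₂-supplemented strain of photoautotrophic Chlamydomonas on filters, where 30 saturating seconds leave about half of total PQ reduced and five minutes of weak white light favoring photosystem II leave nearer two-thirds. I can't assume that spinach does the same, so I'll check.

I'll take matched discs from each leaf and equalize their handling time. One gets the saturating treatment, and its partner gets fifteen minutes under the most reducing fixture. If the partners consistently have higher F = PQH₂/(PQ + PQH₂), saturation isn't the top. I'll then try reporting F first, followed by the uncapped index, 100 × (F − F_far-red)/(F_saturated − F_far-red).

Is that certain to solve it? I can rely on F being unaffected by my choice of references, and on an uncapped index preserving information that clipping would destroy. Leading with F is only worth a try as an answer to the project's question, because it mixes stored PQ with the photosynthetic pool. I'll schedule the paired discs first and set the worksheet to accept values over one hundred.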